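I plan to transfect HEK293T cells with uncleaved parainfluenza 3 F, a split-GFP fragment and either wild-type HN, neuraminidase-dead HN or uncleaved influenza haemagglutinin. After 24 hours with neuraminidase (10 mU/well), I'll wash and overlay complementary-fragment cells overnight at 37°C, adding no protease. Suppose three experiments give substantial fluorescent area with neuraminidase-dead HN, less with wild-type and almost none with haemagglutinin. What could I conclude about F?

Split GFP fluoresces only when the two cytoplasms mix, so substantial fluorescent area means the cells have fused. Could neuraminidase-dead HN do that itself by holding them together all night? It would have to merge membranes, and HN is a receptor-binding and triggering protein with no fusion machinery of its own. Attached cells keep their contents separate. Your haemagglutinin condition supports this, because it also tethers cells through sialic acid yet gives almost no signal. The fusion can reasonably be credited to F.

The ranking also makes sense. Once the added neuraminidase is washed away, HN can bind receptors on the overlaid cells and trigger F. Wild-type HN destroys those receptors and lets go, whereas the dead enzyme stays engaged and triggers for longer. Haemagglutinin provides attachment without that specific trigger.

F must also be cleaved into F1 and F2 to free its fusion peptide. As you added no protease, the cultures must have supplied one, although this assay cannot identify it or say where it acts. A small cleaved fraction could be enough overnight.

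You could conclude that your F becomes fusion-competent in these cultures without added protease, implying that some is cleaved endogenously. It needs activation by receptor-engaged HN, since attachment alone is insufficient, and it drives more fusion when that engagement is sustained.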